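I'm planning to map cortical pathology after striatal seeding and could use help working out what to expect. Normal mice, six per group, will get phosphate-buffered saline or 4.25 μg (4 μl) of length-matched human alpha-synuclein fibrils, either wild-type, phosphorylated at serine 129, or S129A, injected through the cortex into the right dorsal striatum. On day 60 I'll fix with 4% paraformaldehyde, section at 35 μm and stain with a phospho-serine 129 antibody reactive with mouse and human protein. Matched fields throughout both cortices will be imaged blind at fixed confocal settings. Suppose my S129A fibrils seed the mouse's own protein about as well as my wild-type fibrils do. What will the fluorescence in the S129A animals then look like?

Your antibody responds to phosphorylated serine 129 on either human or mouse alpha-synuclein. The S129A fibrils can never carry that epitope, but the mouse protein they recruit still has its serine, and the neurons' kinases will phosphorylate it as inclusions develop. The seed templates a fold without passing on its mutation. If there were no seeding, these animals would resemble the saline group, with only faint physiological staining and background.

The main thing to weigh is whether injected material could itself account for cortical signal. Your phosphorylated fibrils already carry the epitope, wild-type fibrils could acquire it, and some of a 4 μl injection may reflux along the needle track. That could make those groups brighter than S129A despite equal seeding. To change the comparison, though, a few micrograms would have to persist for two months, reach widespread cortical fields and rival the accumulating mouse aggregates. Injected fibrils are progressively cleared, and their exposed C-terminus, which includes residue 129, is readily trimmed away. Any remaining contribution should be small and mostly near the track. Off-target staining and injury autofluorescence should also be modest, and your saline animals will show their extent.

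Given equal seeding, expect the S129A animals to look about the same as the wild-type fibril animals in both intensity and distribution, and clearly above saline. You should see bright, thread-like neurites and perinuclear inclusions in cortical areas projecting to the dorsal striatum, particularly the deeper layers of frontal and sensorimotor cortex, with more on the right and a lighter burden on the left. In the S129A group, that specific inclusion staining can be assigned to the mouse's own protein, since the injected fibrils are invisible to your antibody.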